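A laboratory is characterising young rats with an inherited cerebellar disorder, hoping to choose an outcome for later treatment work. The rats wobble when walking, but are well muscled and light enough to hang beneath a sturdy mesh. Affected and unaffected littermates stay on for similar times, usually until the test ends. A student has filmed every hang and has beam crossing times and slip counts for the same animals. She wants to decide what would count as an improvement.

Question 1. Some rats let their back feet come off the mesh while their front feet hold on. Should a treatment aim to make this rarer?

Answer. Probably not. Among mice strong enough to hang, it is mainly the healthy ones that do this as they climb, while ataxic ones keep their back feet fastened. The likely explanation is that surrendering a foothold takes competence. If rats behave likewise, calling these events mistakes would make unaffected animals look worst and a helpful drug look harmful. She should tentatively regard more hindlimb releases as better and never add them to an error total.

Question 2. What should she extract from each film?

Answer. An observer unaware of group should count those hindlimb releases first. Clear missed grasps and losses of grip followed immediately by a fall belong in a separate record. Forelimb releases are also counted alone, without being labelled good or bad.

The observer then counts episodes of hanging still and totals their length, with larger values taken as worse. Such stops may last only two or three seconds, so requiring 3 s could lose many. She should begin near 1 s and lock the threshold after viewing coded pilot films.

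Finally, she needs each latency and the number of rats reaching the time limit, remembering that a clumsy animal can cling to the end. Wherever hang times differ, she should divide counts and still time by seconds spent hanging.

Question 3. How can she tell whether this reading holds in rats?

Answer. The support for it is slight and comes from mice, so she must check. She should calculate Spearman correlations with the beam measures within each genotype, which stops the gap between groups from producing the association. Releases should go with fewer slips, and stillness with slower, clumsier crossings. Releases that go with poor crossings or early falls may be failures after all, as may dangling in a markedly weak rat. Even the expected pattern would not prove that releases are deliberate, or distinguish ataxia from tiredness or reduced exploration.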